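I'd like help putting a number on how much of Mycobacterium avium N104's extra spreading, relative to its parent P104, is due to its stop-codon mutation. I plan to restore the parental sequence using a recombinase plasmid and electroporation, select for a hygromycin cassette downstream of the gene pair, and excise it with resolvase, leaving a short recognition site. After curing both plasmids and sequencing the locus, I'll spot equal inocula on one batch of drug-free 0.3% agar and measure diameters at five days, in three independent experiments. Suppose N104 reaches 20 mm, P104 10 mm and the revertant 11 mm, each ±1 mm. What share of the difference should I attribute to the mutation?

I start with the cell that becomes the revertant. It goes through electroporation, hygromycin selection, excision and curing, and I wonder whether it comes out slower for unrelated reasons. By the time it is spotted, the cassette and plasmids are gone and the agar is drug-free, so those burdens have been left behind. What remains is a short site downstream of the gene pair, which is unlikely to matter unless it interrupts a neighbouring gene or control element.

The clone could also carry a secondary mutation or a changed colony type, which M. avium can acquire during passage and locus sequencing would miss. To overturn the reading, though, that change would have to account for much of a 9 mm loss and happen to land almost on the parental value. Reversal of the mutation explains that far more simply. Comparable colony appearance and an N104 clone edited with its mutation retained would firm this up, and I would expect that clone to reach about 20 mm.

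Finally, the cells become a diameter, which combines multiplication with sliding. Faster growth caused by the mutation still counts towards its effect, although I would not call it a specific effect on motility. Using area instead gives 93%, so the scale hardly matters.

I would attribute about 90% of the difference to the mutation, from (20 − 11)/(20 − 10). Treating each ±1 mm as an independent error gives roughly ±13 percentage points. The remaining millimetre is within error, so the mutation explains most, and possibly all, of the extra spreading.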